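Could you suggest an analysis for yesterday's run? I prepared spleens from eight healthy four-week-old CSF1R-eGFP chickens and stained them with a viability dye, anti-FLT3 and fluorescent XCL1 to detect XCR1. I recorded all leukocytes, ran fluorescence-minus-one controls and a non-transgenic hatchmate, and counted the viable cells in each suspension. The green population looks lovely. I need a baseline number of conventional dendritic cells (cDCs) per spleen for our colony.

About a fifth of splenic cDCs in these chickens are eGFP-negative or low despite having as much surface CSF1R as the rest, so starting from your green population would undercount them.

Plot FLT3 against XCL1 binding for all live singlets and keep the FLT3-high XCR1-positive cluster. Divide its events by the live singlet events, then multiply by that spleen's viable cell count. Only afterwards, describe its eGFP expression, using the hatchmate to set the boundary. That one-fifth figure rests on few birds, so measure the share in each of yours instead of applying a correction.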